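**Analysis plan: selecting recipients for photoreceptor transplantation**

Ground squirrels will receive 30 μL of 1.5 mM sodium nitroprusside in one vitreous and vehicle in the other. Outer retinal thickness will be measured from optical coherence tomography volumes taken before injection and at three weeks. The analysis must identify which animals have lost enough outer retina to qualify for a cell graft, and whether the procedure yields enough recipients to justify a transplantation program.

Selecting on between-eye differences could reject badly damaged animals and understate the yield, because nitroprusside can also injure the vehicle eye. We will therefore randomize additional squirrels to vehicle in both eyes. Each eye's loss will be 1 − day-21 thickness/baseline thickness. Eligibility will depend on the treated eye's loss minus those controls' mean loss, supported by masked lesion grading. Fellow eyes will be scored identically and reported as outcomes, and will not be presumed healthy when grafts are evaluated. Because evidence on bilateral injury is limited, no fixed adjustment will be used.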